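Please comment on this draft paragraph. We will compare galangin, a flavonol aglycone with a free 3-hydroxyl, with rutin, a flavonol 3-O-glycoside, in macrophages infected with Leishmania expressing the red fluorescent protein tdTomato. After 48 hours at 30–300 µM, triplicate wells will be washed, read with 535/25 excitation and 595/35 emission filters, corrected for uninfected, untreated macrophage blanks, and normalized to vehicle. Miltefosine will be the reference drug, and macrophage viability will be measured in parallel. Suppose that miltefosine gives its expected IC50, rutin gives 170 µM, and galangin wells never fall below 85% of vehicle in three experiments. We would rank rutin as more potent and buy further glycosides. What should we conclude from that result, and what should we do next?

My first difficulty is that the ranking runs against permeability. Rutin is large and polar, while galangin should enter cells readily. That does not make galangin active, but I want to know whether its wells could stay bright after the parasites died.

Miltefosine shows that killing can lower the signal within 48 hours, so persistent tdTomato is not a general problem. Three experiments make chance unlikely. Galangin might precipitate at the upper doses, but cells would still meet a saturated solution. Rutin absorbs little at 535 nm and should largely wash away, so quenching is a weak explanation for its curve.

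What about light from galangin itself? I know that flavonols with a free 3-hydroxyl can fluoresce in membranes and on proteins, and that ionization or metal binding shifts their absorption to longer wavelengths. Rutin's sugar blocks that group. Galangin is also the compound likely to survive washing, and untreated blanks subtract none of its contribution.

Its main absorption lies well below 535 nm, which counts against this, so amounts matter. At 100 µM in 200 µL, a well holds 20 nmol, and retaining 1% leaves 200 pmol. A hundred thousand parasites with a million reporters each hold about 0.2 pmol. With a thousandfold excess, even a faint spectral tail could compete. Rising compound fluorescence could then offset falling parasite fluorescence. The balance need not be exact, since the observation is only that wells never drop below 85%. Neither miltefosine nor macrophage viability tests this.

I regard masking as a real risk, though galangin may simply be inactive. Rutin has weak apparent activity at 170 µM, provided the macrophages remained viable, but I cannot yet rank the two or credit the sugar.

I would hold the glycoside order and repeat both dose series once, adding uninfected macrophages treated and washed identically at each concentration, and counting amastigotes per macrophage after Giemsa staining. The treated blanks will show whether galangin adds signal, and the counts should decide the ranking and the purchase.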